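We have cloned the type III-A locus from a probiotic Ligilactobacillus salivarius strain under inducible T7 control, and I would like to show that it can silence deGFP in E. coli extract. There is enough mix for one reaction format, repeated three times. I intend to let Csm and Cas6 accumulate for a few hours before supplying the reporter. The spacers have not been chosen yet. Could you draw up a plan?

Spend your mix on reactions that receive every plasmid at once. Letting the effector accumulate is useful for Cascade, but it can leave functional Csm looking inactive.

Choose several spacers complementary to early deGFP mRNA, as a late target may give no repression. Reject sites whose flanks pair with the crRNA tag. Add a nontargeting spacer and one against the template strand.

Assemble 12 µL reactions containing 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Transfer two 5 µL portions into wells and read straight away, continuing for 16 hours at 29°C.

Using plain mix as the blank, report endpoints as (targeting − blank)/(nontargeting − blank). Compare conditions across your three independent repeats with Welch's t-test. Repression by transcript guides, with the template-strand control near one, supports RNA-specific activity in extract, though it cannot tell RNA cleavage from DNA cleavage.

The schedule and site preferences are provisional. If nothing represses, test more early sites when you have fresh mix before drawing conclusions about the locus.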